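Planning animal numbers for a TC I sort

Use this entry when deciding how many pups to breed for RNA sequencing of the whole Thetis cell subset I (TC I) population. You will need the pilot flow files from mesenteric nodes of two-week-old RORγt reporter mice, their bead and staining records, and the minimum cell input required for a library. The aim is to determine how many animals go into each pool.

1. Reopen the pilot files and remove any RORγt gate. TC I express little RORγt, so requiring it loses close to half. That would nearly double your animal request and bias the libraries towards reporter-positive cells. Breeding fate-mapping mice will not recover most of the loss.
2. Select live, single, CD45+, lineage-negative, CXCR6− events to clear away other lineages and lymphoid tissue inducer cells.
3. Take all MHCII-high, NCAM1+ cells as TC I. Position the NCAM1 boundary with a fluorescence-minus-one control, because this marker keeps conventional dendritic cells out.
4. Inspect the reporter afterwards. About half to three-fifths should be positive, and almost uniform positivity points to an inherited RORγt gate.
5. Correct for sampling: TC I per pup = events × (beads added ÷ beads acquired) ÷ fraction stained.
6. Allow for sorting losses: pups per pool = required cells ÷ (TC I per pup × expected recovery fraction), rounded up.
7. Sort with these same gates so that the estimate applies. Evidence for them covers one reporter, age and site, so confirm identity by sequencing if you change any of these.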